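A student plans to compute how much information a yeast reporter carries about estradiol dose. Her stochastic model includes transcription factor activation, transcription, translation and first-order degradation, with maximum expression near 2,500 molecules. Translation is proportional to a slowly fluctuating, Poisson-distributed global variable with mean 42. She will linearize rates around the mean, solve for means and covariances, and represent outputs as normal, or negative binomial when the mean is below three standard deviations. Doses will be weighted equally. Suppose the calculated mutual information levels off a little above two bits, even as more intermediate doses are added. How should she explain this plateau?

The obvious reading is that expression noise limits how many doses a cell can distinguish. A little over two bits corresponds to about four or five distinguishable levels. The global variable alone gives a coefficient of variation of 1/√42, or about 15%, and it fluctuates too slowly to average away. Transcription and translation add further noise, especially at low expression. Once neighbouring output distributions overlap heavily, extra doses add almost no information.

Could the approximations have created the plateau? They would mislead if fluctuations were large across strongly curved rate laws, or if the true outputs were bimodal. However, the model has no feedback or stated slow promoter switching to split the population. Degradation is already linear, and linearizing translation drops only the product of two fluctuations, one of which is about 15%, so the variance error is roughly a couple of percent. A Poisson variable with mean 42 is nearly normal, and the negative binomial handles skew at low expression. Even a 10% error in every standard deviation would shift the information by only about 0.15 bits and would leave the plateau intact.

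The obvious reading holds. With equally weighted doses, the modelled reporter conveys a little over two bits because its finite output range accommodates only a few levels separated by more than the noise.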